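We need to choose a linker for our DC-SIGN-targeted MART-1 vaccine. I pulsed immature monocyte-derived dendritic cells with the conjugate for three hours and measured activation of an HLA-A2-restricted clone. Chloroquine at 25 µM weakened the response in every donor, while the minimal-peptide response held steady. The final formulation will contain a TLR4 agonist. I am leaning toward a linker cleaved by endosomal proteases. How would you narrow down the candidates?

Hold the linker order, because these data do not yet establish endosomal processing. Chloroquine can lower surface HLA-A2. Plentiful control peptide probably still saturates the clone, while scarce processed peptide does not. Agreement among donors cannot exclude this.

1. Stain HLA-A2 after your exact drug exposure. For each donor, calculate (drug fluorescence − background)/(vehicle fluorescence − background). If it falls, you cannot separate impaired processing from reduced HLA-A2. Evidence for this loss is limited, so your own staining matters.
2. Dilute the minimal peptide until it matches the conjugate's response, and retest chloroquine there.
3. Test 0.25 µM epoxomicin, 10 µM MG132 and 5 µM cathepsin S inhibitor, each from 30 minutes before the pulse until its end. Interpret only drugs that preserve HLA-A2 and viability.
4. Run everything with and without 100 ng/ml LPS added alongside antigen. TLR4 signaling can make presentation proteasome-dependent, although this needs testing for your conjugate.

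Shortlist linkers using the stimulated arm, which resembles your formulation. If both proteasome inhibitors reduce presentation there and TAP blockade agrees, favor designs compatible with cytosolic processing.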